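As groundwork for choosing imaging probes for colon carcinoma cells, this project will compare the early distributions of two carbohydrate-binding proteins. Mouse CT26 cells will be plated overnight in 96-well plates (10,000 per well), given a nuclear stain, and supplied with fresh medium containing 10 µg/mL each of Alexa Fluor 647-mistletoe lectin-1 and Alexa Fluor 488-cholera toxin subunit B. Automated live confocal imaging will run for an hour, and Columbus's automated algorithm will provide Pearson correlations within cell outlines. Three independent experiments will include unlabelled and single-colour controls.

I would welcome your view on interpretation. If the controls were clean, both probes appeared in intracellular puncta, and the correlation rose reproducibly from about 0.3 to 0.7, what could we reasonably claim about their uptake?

I start from what Pearson correlation measures here: whether pixels bright in one channel tend to be bright in the other, within each cell outline. Clean controls dispose of bleed-through and autofluorescence, and intracellular puncta support uptake of both probes.

Could one protein simply be carrying the other? Mistletoe lectin binds galactose, so I would worry about mixing it with a glycoprotein, but cholera toxin B is bacterial and unglycosylated. They might compete for some surface sugars, since the B subunit's receptor, GM1, ends in galactose. However, the lectin has many other surface ligands and both probes get in, so I doubt that interference dominates.

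Next I wonder about the low starting value. Early images will be dimmer, and noise pulls correlation towards zero. For a constant underlying correlation of 0.7 to read as 0.3, noise would have to supply more than half the early pixel variance in each channel, assuming similar channels. That is possible in the first frames, though less likely once probes at 10 µg/mL have clearly labelled the cells. I would check in the existing images that the rise continues after both signals are well above background.

I also ask how much the overlap says about route. Cargoes entering by different mechanisms commonly meet in early endosomes, and neighbouring vesicles can merge at confocal resolution. Either could give 0.7, which also does not mean that 70% of the probes colocalise.

I would claim that both proteins are internalised by CT26 cells and that their distributions increasingly overlap during the first hour when applied together, consistent with arrival in shared or closely adjacent endocytic compartments. That is sound groundwork for choosing probes. Naming the compartments or claiming a common entry mechanism would need compartment markers or pathway perturbations.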